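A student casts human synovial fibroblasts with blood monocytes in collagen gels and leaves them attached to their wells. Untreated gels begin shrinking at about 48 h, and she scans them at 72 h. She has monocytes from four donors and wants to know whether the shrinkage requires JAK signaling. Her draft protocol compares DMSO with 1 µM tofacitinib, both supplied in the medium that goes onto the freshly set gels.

A gel's final area reflects days of signaling, and an inhibitor's effect can depend on when it arrives during those days.

**1. Why might her protocol give the wrong answer?**

In attached fibroblast–monocyte gels, tofacitinib given only at setup can leave contraction intact, although the same dose at 24 h largely prevents it. She could therefore dismiss a pathway that matters. TGF-β receptor inhibition tends to behave in reverse, working at setup but failing a day later, so no single schedule suits every drug.

**2. What should she run?**

Her primary JAK comparison should use gels that spend their first day without drug.

- Cast 250 µL drug-free gels in 48-well plates, each with about 200,000 fibroblasts and one million monocytes. After 1 h at 37°C, add 750 µL medium and call this 0 h.
- For each donor, assign triplicates to vehicle, tofacitinib at 0 h and tofacitinib at 24 h.
- Dose by adding 10 µL of 100 µM drug to the existing medium, which preserves secreted factors and gives about 1 µM, counting the gel. Match vehicle at both times.
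- Include fibroblast-only gels, which should not contract, and co-cultures given 5 µM SB-505124 at 0 h as an inhibition control.
- Scan daily, checking that vehicle gels have not started shrinking by 24 h.
- At 72 h, calculate percent contraction as 100 × (uncontracted area − final area) / uncontracted area. Compare each arm with vehicle using paired donor means.

**3. Could she simply dose every day from the start?**

That may not substitute for waiting. Nobody has established whether early dosing fails through drug loss, cellular adaptation or opposing early effects on monocytes. An extra arm dosed at both times helps separate fading activity from an effect of early exposure. Evidence for 24 h is limited, so before accepting a negative result she should try neighboring times and confirm phospho-STAT3 suppression in parallel gels.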